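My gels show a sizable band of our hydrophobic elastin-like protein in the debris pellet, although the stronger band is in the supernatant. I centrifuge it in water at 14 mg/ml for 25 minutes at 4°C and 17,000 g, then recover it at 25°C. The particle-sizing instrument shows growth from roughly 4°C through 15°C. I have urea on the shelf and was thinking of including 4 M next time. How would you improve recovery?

A split like this develops when a protein is centrifuged just as it starts aggregating. Most chains remain in the liquid, while early aggregates join the debris in increasing amounts as the run continues. Expect to sacrifice around a third in a long run and a fifth or less in a very short one.

Try a 2-minute cold spin before opening the urea. At your proposed concentration, urea can keep the protein dissolved even at 50°C, so recovery at 25°C would probably fail.

Divide some starting material among tubes and centrifuge them for 2, 5, 10 and 25 minutes, measuring sample temperature on removal. Load each pellet beside its supernatant. Convert the target bands to whole-fraction amounts using their volumes and dilutions, then express the pellet amount as a share of the total. That is your loss, and it should replace my estimates, which reflect only one construct.

Keep the earliest time giving acceptable contaminant removal. Follow it with 30 minutes on the bench and 20 minutes of centrifugation at 25°C.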